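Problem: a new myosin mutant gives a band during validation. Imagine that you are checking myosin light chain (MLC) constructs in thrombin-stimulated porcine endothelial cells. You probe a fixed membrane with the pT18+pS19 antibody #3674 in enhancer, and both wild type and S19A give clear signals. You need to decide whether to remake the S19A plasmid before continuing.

Declaring the mutagenesis a failure would mistake normal behavior for a cloning error. Correct S19A protein is still phosphorylated at T18, and #3674 detects that singly modified protein on blots. The antibody's selectivity for di-phosphorylated MLC in native lysates does not carry over to this mutant.

To diagnose the band, prepare stimulated wild-type, S19A, T18A/S19A and empty-vector lysates. Run them on conventional gels and on Phos-tag gels, where each added phosphate slows MLC further. Probe duplicate membranes for total MLC and with #3674.

Bands shared with the vector lane are endogenous. Among the rest, an S19A signal at the one-phosphate level that is absent from the double mutant represents pT18 alone. Introduced protein at the two-phosphate level calls for checking sample identity and resequencing. If no introduced S19A signal remains, look for its phosphorylated form on the total-MLC blot before crediting the antibody with specificity.

Cell staining cannot settle the matter, as #3674 scarcely stains S19A after formaldehyde fixation even when T18 is phosphorylated. If the gels show the pT18-only pattern, keep the plasmid and continue.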